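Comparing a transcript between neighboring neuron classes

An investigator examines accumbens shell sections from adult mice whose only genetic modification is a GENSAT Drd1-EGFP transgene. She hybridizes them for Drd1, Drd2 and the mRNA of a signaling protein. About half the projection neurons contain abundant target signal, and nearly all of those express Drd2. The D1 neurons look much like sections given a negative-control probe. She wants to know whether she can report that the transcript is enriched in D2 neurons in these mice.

A comparison between neighboring cells needs special care when one population is assumed to have escaped a conditional deletion. GENSAT Drd1-Cre can remove a floxed gene's mRNA from most shell D2 neurons as well as D1 neurons, although the evidence is limited and the mechanism uncertain. In such a cross, each population must be measured against Cre-negative animals, with a germline null to show how much signal persists after deletion.

These mice carry only an EGFP reporter. They have neither a recombinase nor a floxed allele, so earlier activity of the Drd1 promoter cannot have excised anything. The ordinary comparison within sections answers the question, and it has the advantage that both populations share the same fixation and staining.

1. Take matched shell sections from several animals and process them together. Include positive-control and negative-control probes to assess RNA quality and background.

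2. Image with constant settings, and confirm that any remaining EGFP fluorescence does not contaminate a probe channel.

3. Outline cells and classify them by Drd1 and Drd2 with the target channel hidden. Record double-labeled cells separately.

4. Fix intensity and dot-count thresholds using the control sections, and apply them equally to both classes.

5. For each animal and class, divide the number of target-positive cells by the number scored. Record dots per cell as well, since a positive fraction can conceal differences in abundance.

6. Compare the paired D1 and D2 values, treating the animal as the unit of replication.

If the difference is consistent across animals, the investigator can report D2 enrichment. She needs no additional crosses or correction against null tissue for this comparison. The D1 signal should be described as low or undetected under these conditions, because every hybridization assay has a detection limit.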